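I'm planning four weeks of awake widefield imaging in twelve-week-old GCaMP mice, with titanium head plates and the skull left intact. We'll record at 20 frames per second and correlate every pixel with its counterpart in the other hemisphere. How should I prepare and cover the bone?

Your measurements come in pairs, and all pass through one permanent coating. If a coating sets by itself, flaws can become fixed before you can remove them. Cyanoacrylate and methacrylate cements can leave blind patches this way, and each would cost you its mirror region too.

Use NOA61 optical adhesive, which stays liquid until exposed to UV. Skip pretreatment: EDTA adds no measurable vessel visibility, and urea-detergent clearing usually deteriorates within weeks.

Glue the plate to clean, dry bone and wait ten minutes. Put a little NOA61 in the centre, lower a 10 mm coverslip, and fill from the edges. Remove every bubble under magnification, then shield the eyes and cure until solid. Try two to five minutes at 310–330 nm, testing a spare drop first. Other labs' results are mixed, so measure the obscured fraction of your windows on surgery day and weekly.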